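Anyone attaching protein to nanoparticles would expect high affinity and a generous excess to guarantee full loading. They do not when sparse ligands lie level with a dense polymer coating. Binding is then slow and most particles can remain bare, probably because the coating shields the ligands.

An egg-cell biologist might equally take fading TUNEL staining, which marks DNA breaks, as repair. But in mouse eggs recovering without microtubules, it fades while damage remains. The disorganised chromosomes probably keep the labelling enzyme out. Both workers have assumed that whatever exists is accessible.

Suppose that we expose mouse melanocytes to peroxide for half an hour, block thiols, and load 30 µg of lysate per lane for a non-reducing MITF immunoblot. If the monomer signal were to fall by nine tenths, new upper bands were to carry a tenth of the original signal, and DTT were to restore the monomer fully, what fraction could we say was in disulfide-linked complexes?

The loss and the gain do not balance, and both are read through a reagent that must reach its site on an altered target. Shielded molecules drop out of such accounts. The antibody stands where the labelling enzyme did, and its epitope is the sunken ligand, probably obscured here by a reversible modification. Answering "nine tenths" could turn a minor species into the dominant one.

These blots would justify no fraction, only a reversible loss of monomer immunoreactivity and the appearance of larger species. Most MITF can sit undetected at monomer size, and reducing the lysate merges that pool with protein freed from complexes. To keep them apart, reduce after separation, on a diagonal gel. Incubate an excised non-reducing lane in 500 mM DTT at 65 °C for 15 minutes, since MITF needs about 250–500 mM to regain detection. Run it into a second gel and blot. From unsaturated exposures, measure the diagonal monomer, D, and the other spots at its height, C, and report C/(C + D) as semiquantitative.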